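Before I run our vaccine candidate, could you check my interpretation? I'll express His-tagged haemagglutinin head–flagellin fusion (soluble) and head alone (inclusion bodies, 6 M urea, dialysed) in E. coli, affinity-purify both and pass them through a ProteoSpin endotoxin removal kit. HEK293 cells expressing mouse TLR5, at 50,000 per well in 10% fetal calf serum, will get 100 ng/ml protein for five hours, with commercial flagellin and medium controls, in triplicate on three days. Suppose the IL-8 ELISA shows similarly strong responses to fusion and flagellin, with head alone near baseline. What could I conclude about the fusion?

My first thought is endotoxin, since both proteins come from E. coli and a removal kit never takes out all of it. The head alone isn't a perfect control for that, because material from urea-solubilised inclusion bodies can carry different contaminants from a soluble preparation. But I have to ask whether these cells could respond. HEK293 cells lack a functional TLR4–MD-2 receptor, and the soluble CD14 and LPS-binding protein in serum don't replace it. They also have little TLR2 response to lipoproteins. Residual endotoxin would be a serious concern with macrophages, but it is a very unlikely source of strong IL-8 here.

Next I consider that this assay was built around free, soluble flagellin, and relies on the conserved D1 region being accessible to TLR5 rather than buried in a filament or aggregate. Does the fusion have that property? It is soluble, and an attached head that blocked the site would reduce the signal, so a strong response is itself evidence of access. Host flagellin could mimic it, but common BL21 expression strains make little, and enough would have to survive affinity purification to rival the positive control. I think that unlikely.

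The dose does limit what I can say. At 100 ng/ml, roughly 1 to 2 nM, flagellin is probably at or near the plateau for these cells. A fusion with perhaps tenfold lower potency could give much the same IL-8.

I would conclude that the fusion contains functional flagellin and activates mouse TLR5, with the activity attributable to the flagellin portion. Your interpretation holds that far, and the experiment is worth running as planned. To claim equal potency, I would titrate both proteins on a molar basis, from roughly 0.1 pM to 10 nM, and compare half-maximal concentrations. The result doesn't address whether the haemagglutinin head is correctly folded or whether the vaccine protects.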